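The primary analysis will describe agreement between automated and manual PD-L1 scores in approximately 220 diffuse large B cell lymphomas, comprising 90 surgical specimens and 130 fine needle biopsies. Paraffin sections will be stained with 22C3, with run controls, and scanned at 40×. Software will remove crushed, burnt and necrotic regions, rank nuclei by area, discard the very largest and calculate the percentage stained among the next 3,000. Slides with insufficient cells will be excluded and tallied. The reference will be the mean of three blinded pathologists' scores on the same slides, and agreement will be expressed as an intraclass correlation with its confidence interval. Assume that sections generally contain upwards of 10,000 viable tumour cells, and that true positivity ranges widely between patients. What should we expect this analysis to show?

My first thought is whether the needle biopsies, which make up most of the series, offer too little tissue. But the software uses 3,000 cells, sections generally contain over 10,000 viable tumour cells, and inadequate slides are excluded. Counting error on 3,000 cells is at most about one percentage point, tiny beside the spread between patients. Crushed regions are removed too. A needle may miss heterogeneity elsewhere in the tumour, but the pathologists read the same slide, so that does not reduce agreement.

Then I wonder whether the largest nuclei represent the cells the pathologists score. Size is a sensible selector here, since the tumour nuclei are much larger than those of reactive lymphocytes, and discarding the very largest should remove many merged objects. Some PD-L1-positive macrophages will slip through, raising scores in otherwise negative cases. With tumour cells plentiful, I would expect this to produce some low-end bias and a few histiocyte-rich outliers.

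The fixed count also means that the software takes up to roughly the top third of tumour nuclei in a small biopsy, but perhaps the top 1% or less in a large excision. If staining tracks nuclear size, the surgical specimens could actually agree less well. Still, errors need to be large to matter. As a rough illustration, with a between-patient standard deviation of 30 points, disagreement with a standard deviation of 10 points leaves an intraclass correlation near 0.95, and even 20 points leaves it near 0.8.

I would therefore expect good agreement, at a rough estimate 0.8 to 0.9 or a little higher, with a fairly narrow confidence interval and no material penalty for needle biopsies. The analysis is sound as planned. I'd use the absolute-agreement form of the coefficient and show differences by specimen type, remembering that a high overall value still allows individual disagreements near a cut-off.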